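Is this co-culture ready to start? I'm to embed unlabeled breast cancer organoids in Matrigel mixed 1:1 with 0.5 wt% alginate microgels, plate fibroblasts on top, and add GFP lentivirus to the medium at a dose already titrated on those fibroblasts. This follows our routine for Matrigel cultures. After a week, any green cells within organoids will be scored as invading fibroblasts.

Weak fibroblast labeling would be the first worry, but the titration covers that. What bothers me is that we're trusting a mixture to act as a shield because one of its ingredients does. Adding a second material can undo a barrier, even when that material sounds impermeable too.

Only the gel separates our vector from the tumor cells. If it gets through, they will turn green themselves, and I'll report invasion where there may be none.

I should expect it to get through. Set Matrigel allows almost no labeling, but this composite can give nearly 90% positive organoids, whatever bulk alginate's pore size suggests. Improved access is the likely reason, with the mechanism unresolved.

The plan isn't ready. I'll transduce the fibroblasts separately, passage and wash them to remove free vector, and only then plate them on the gel. I'll also put their final wash on organoid-only composite wells, which should stay dark before I count any green cell as an invader.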